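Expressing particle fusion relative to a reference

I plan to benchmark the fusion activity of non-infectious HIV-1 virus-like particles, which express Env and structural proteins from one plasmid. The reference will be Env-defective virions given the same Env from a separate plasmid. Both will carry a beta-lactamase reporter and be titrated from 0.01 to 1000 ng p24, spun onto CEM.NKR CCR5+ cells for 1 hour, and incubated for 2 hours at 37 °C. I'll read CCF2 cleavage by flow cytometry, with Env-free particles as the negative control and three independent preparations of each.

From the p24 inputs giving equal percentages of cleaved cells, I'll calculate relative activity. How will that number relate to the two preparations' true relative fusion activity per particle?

The reference receives its Env from a separate plasmid, which can change how much Env each virion carries and therefore how well it fuses. For that to distort your number, though, it would have to affect the readout independently of fusion. Any difference in Env incorporation is a real property of these preparations and belongs in the activity you are measuring. It would matter for a claim about fusion per Env spike, but your comparison is per particle.

Both preparations assemble from HIV-1 Gag, so p24 is a reasonable proxy for particle number, and they share the reporter, target cells and incubation. With comparable reporter loading, equal percentages of cleaved cells indicate about equal numbers of fusion events.

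Your number should therefore approximate the true relative fusion activity per particle. Subtract the Env-free background, work on the rising part of the curves, and divide the reference input by the virus-like particle input. If 10 ng of reference matches 20 ng of particles, the particles are about half as active.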